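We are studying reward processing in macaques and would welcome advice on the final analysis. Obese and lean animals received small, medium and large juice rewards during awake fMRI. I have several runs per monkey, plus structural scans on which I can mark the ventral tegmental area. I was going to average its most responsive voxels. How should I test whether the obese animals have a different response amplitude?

Plan around two definitions of the region: your own markings, made on coded scans, and a shared macaque atlas mask. In something this small, moving the edge can replace the few voxels you average, and the effect need not be equal in obese and lean animals. Support for this concern is limited and comes from human hearing research, so test it directly.

Name your primary analysis now. Under both definitions, extract the top 10% by each reward's t-statistic, the top 10% by one overall F-test, and the full-mask mean. Compare reward sizes using the F-selected voxels. Express responses as 100 × mean reward coefficient / mean baseline signal from the same voxels.

Keep the monkeys and model constant, and list group means, differences and confidence intervals throughout. Most importantly, calculate marked minus atlas amplitude per monkey under one selection rule, and test whether that differs by group. Investigate discrepancies through mask size, alignment, temporal signal-to-noise and voxel placement.

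A firm conclusion requires similar direction and magnitude under both definitions. Anything else should be reported as method-dependent.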